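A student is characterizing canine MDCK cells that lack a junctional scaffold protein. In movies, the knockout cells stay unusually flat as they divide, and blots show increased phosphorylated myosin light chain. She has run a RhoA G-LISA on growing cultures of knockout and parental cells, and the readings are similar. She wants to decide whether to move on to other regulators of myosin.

**1. What would be wrong with crossing RhoA off her list now?**

She could miss an increase confined to the period before mitosis. Growing cultures mix all cell cycle phases. If a fraction f of cells has a k-fold increase and activity is otherwise equal, the lysate ratio is about 1 + f(k − 1). A doubling in one tenth of the cells would read as 1.1-fold, which is easily lost in assay noise.

**2. How should she repeat the measurement?**

She should compare the lines in G2, with G1/S and asynchronous cultures alongside. After piloting the shortest blocks that give comparable enrichment by DNA content without killing cells, she should time three conditions per line to finish together, at similar subconfluent density and in constant serum:

- The G2 dishes receive about 9 µM RO-3306, a Cdk1 inhibitor, for 16–20 hours.
- The G1/S dishes receive 2 mM thymidine for 16–18 hours, an 8–9 hour release, and a second block.
- The asynchronous dishes receive vehicle.

She must lyse the G2 cells as the block ends, because the lines may enter mitosis at different speeds after release. She should lyse on ice, equalize protein, and compare genotypes within each condition in at least three independent experiments.

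**3. What would make a G2 difference convincing?**

Matched blots should show cyclin E at G1/S, and cyclin B1 with little phospho-histone H3 in G2. Cleaved caspase 3 should be low. She should also measure total RhoA and the ratio of phosphorylated to total myosin light chain in each fraction. Restored rounding with the ROCK inhibitor Y-27632 or 5 µM blebbistatin would support a causal role, provided it also occurs in unsynchronized cells, since arrest can alter signaling. Evidence for singling out G2 is narrow, so she should examine all three conditions.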